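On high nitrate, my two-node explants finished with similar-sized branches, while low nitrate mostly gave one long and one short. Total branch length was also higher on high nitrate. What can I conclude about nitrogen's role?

You can conclude that high nitrate increases total branch growth and lets the two buds share it more evenly. That fits nitrogen weakening competition between buds, and agrees with the reduced branching of nitrogen-limited whole plants. Final lengths alone don't show that competition changed, though. Low nitrate might hold back the weaker bud regardless of its neighbour, or the leading branch on high nitrate might finish elongating early and let the second catch up.

Start with the data you have. For each explant, divide the longer branch by the summed length, giving 0.5 for equal growth and 1 for complete dominance. Count explants where neither bud grew separately. Plot this index against total length, because a treatment difference at similar totals argues against a simple size effect. Compare the longer branches too. If they are about as long on low nitrate, the shortage falls selectively on the second bud.

The most useful next experiment is to remove one bud at each nitrate level, with top-only, bottom-only and intact explants. If the usual loser grows well alone on low nitrate but stalls with a partner, and that penalty shrinks on high nitrate, nitrogen is changing competition. If it grows equally poorly alone, nitrogen is limiting its growth directly. I'd use at least 20 explants per group and measure daily to separate activation time from elongation rate. Check those curves for catch-up too, since even branches suggest weak competition only if they grew at the same time. Replace the omitted potassium and calcium nitrate with chloride or sulphate salts, and raise the donor plants alike, since stems carry stored nitrogen.

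Even then, the buds could be competing for nitrogen itself or responding through auxin, strigolactone and cytokinin. A strigolactone mutant is a good first test, since two branches growing together on low nitrate would suggest that the suppression needs that pathway. For now, I'd write that "high nitrate increased total branch length and reduced asymmetry between branches, consistent with weaker competition between buds."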